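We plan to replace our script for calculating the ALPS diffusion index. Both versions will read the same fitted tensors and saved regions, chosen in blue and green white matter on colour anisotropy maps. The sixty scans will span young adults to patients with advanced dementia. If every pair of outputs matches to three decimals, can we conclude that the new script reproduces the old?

Most people would worry about testing too narrow a range, but your varied participants cover that.

Your index does respond to something besides its target, and such scores mislead when the things compared contain different amounts of the extra ingredient. Chromosome counts from DNA contact sequencing, for instance, overstate the inactive X, possibly because it folds differently from the active one. With ALPS, left–right crossing fibres inflate values even in cleanly coloured voxels of normal anisotropy, which is why comparisons between people call for a map that exposes crossings.

Your two scripts, though, receive identical voxels. Any inflation is the same on both sides and can neither create nor conceal a disagreement in arithmetic. So yes, matching outputs would support your conclusion. Keep the saved regions, run both versions, inspect the paired differences, and switch if they agree.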